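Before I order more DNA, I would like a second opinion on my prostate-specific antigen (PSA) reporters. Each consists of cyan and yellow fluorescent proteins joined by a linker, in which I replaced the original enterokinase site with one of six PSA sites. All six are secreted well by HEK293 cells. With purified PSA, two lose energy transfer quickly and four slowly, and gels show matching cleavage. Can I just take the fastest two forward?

Yes, take those two forward. Replacing an enterokinase-cleavable segment is a concern in trypsin-family zymogens, where losing the acidic propeptide can reduce expression and activatable enzyme, disguising a good site. Your reporters contain no zymogen, and their signal comes directly from linker cleavage, as your gels confirm. You therefore have nothing to restore. Compare initial cleavage rates at matched reporter and PSA concentrations, subtract the drift in wells without PSA, and choose between the two by speed and by resistance to other proteases in your samples.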